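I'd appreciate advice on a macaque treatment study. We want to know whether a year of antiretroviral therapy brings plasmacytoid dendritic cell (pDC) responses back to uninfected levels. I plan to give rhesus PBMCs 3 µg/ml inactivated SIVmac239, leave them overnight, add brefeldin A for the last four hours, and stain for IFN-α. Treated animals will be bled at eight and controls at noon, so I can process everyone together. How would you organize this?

Move the brefeldin A forward to about two hours after stimulation. Use 10 µg/ml, and stain at 18 hours with an unstimulated well for each animal. Macaque IFN-α mRNA is already several hundredfold higher at two hours and peaks near four. It stays elevated, but a next-morning block cannot capture protein released overnight. Blocking at two to four hours seems to reveal more responding pDCs, though this is bench experience without rigorous testing.

Next, mix the groups within each bleeding session and process each session straight away. Waiting a few hours may sharply reduce mangabey pDC responses, again on anecdotal grounds. I can't say that macaques behave likewise, but your schedule would make any such loss look like failed recovery.

Include 10 µM CL097 as a positive control. In healthy macaques, expect it to give just over half of pDCs positive, and the virus about two-thirds.

If staining is low, take several animals per group and cross immediate or four-hour-delayed processing with blocks at two, four or eight hours. Report incomplete recovery only if treated animals still trail controls with fresh cells and the best block.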